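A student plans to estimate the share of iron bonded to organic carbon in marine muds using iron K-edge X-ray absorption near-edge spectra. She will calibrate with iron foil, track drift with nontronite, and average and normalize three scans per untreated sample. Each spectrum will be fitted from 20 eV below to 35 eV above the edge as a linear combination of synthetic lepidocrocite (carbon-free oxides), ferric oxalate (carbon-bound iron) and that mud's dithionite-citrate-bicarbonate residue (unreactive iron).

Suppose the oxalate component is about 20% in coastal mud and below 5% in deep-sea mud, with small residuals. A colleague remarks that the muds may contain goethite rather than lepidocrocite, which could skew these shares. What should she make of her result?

An iron near-edge spectrum responds mainly to oxidation state and coordination geometry, with finer structure from more distant neighbours. Goethite and lepidocrocite both contain octahedral ferric iron surrounded by oxygen and hydroxyl, with other iron atoms nearby. Their octahedra are linked differently, but their edge positions and overall shapes in this window are similar. Ferric oxalate replaces that iron framework with chelating carboxylates, changing the main peak and the structure above it.

Goethite should therefore be assigned mostly to the lepidocrocite component, where it is correctly counted as carbon-free oxide. Silicate and pyrite iron, whose spectra differ more, are largely represented by each mud's own residue. A goethite-bearing mud with no carbon-bound iron should thus fit mainly as lepidocrocite plus residue, with a small oxalate term absorbing some mismatch.

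To explain the result away, that mismatch would have to produce a gap of at least 15 percentage points. If oxides held roughly 40% of the iron, nearly two-fifths of their signal would have to be misassigned to oxalate in the coastal mud, with almost none misassigned in the deep-sea mud, which may also contain goethite. A shift of a few points is plausible, but one so large and selective is unlikely. Small residuals alone cannot establish this, since similar standards can trade off in a fit, but refitting with a goethite spectrum would readily put a number on the sensitivity.

She should keep her reading that roughly a fifth of the coastal iron is carbon-bound, compared with little in the deep-sea mud. The shares are approximate because oxalate stands in for varied natural ligands, and a value below 5% may be indistinguishable from zero. The fit does not identify the oxide as lepidocrocite, but the presence of goethite is unlikely to overturn the contrast.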